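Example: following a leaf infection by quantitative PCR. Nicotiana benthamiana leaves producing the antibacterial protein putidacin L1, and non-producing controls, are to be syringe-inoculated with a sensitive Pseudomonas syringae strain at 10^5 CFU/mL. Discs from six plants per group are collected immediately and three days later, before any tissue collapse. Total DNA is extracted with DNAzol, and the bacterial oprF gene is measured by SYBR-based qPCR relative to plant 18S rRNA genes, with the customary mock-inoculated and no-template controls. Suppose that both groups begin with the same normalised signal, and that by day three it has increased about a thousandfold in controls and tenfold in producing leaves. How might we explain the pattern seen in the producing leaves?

The obvious reading is that putidacin L1 restricts bacterial multiplication, leaving about a hundredfold fewer bacteria than in controls. This could mislead if the DNA signal failed to track bacterial numbers, but recovery or amplification would have to differ enormously between groups. Both are extracted alike, their starting signals match, and normalising to 18S corrects for shared losses. The tissue has not collapsed, so the plant reference should be stable. Any DNA persisting from killed bacteria would make protection look smaller. The reading therefore holds: the protein strongly suppresses the infection, while the tenfold rise shows that some bacteria escaped killing long enough to multiply.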